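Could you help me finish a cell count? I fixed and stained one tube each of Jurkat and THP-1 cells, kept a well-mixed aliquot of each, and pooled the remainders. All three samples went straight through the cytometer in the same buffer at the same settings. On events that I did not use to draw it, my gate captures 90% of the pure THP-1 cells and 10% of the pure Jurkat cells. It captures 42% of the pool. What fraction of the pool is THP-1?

Correct the gated fraction by standard confusion-matrix inversion: (observed rate − false-positive rate)/(sensitivity − false-positive rate). That gives (0.42 − 0.10)/(0.90 − 0.10), or 40% THP-1.

This calculation misleads when the error rates are borrowed from another site or preparation, where each cell type may look different. You would then need independently confirmed identities from a local sample. Your controls came from the tubes you pooled and were measured alongside the mixture, so their error rates apply. Report 40%, with ordinary counting uncertainty.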